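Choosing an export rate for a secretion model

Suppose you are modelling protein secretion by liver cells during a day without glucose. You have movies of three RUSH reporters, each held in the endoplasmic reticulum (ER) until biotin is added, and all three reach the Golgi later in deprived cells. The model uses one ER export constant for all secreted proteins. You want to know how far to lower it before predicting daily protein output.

Each arrival curve arises from biotin uptake, unhooking and transport in succession. Glucose withdrawal could delay all three reporters through their shared release step, making your model underestimate export.

Before changing the constant, compare fed, 2-hour and 24-hour deprived cells in two further assays. Time the Golgi arrival of a self-aggregating FKBP cargo, dispersed with 50 µM synthetic ligand SLF. Also measure how fast endogenously tagged ERGIC-53, which needs no release, accumulates in new peripheral puncta. Both can recover while RUSH stays delayed. Lower the shared constant only if all three assays show slowing at the time you are modelling.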